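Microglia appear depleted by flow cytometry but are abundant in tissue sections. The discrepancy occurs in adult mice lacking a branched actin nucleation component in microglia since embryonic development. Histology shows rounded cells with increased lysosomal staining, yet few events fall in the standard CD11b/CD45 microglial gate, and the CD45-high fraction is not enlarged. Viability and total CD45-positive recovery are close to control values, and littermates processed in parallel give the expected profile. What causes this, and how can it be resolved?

Most likely, the microglia are in your tube but have lost enough CD11b to leave the gate. They normally make up most CD45-positive cells in a brain preparation, so near-normal CD45 recovery argues against major loss. After developmental Arp2/3 loss, microglia can look reactive yet stay CD45-low, splitting into CD11b-high and markedly CD11b-low populations. Identity markers can fall while activation markers rise, so a gate drawn on controls can discard the most altered cells. This may not hold in every line, so check yours.

The other good candidate is an earlier gate. Rounded, lysosome-rich cells can have higher side scatter and autofluorescence, so tight scatter, singlet or dump gates may discard them. Widen those gates and check an unstained knockout sample, since control cells will underestimate the background.

You can separate these possibilities using your existing files. Display all live CD45-positive events without a tight scatter gate, plot the entire CD11b range against CD45, and overlay the genotypes. A new CD11b-low population in the CD45-low band indicates a marker shift. Gate both populations and report each mouse's fraction, low/(low + high), with both markers' intensities in each gate, because a single median conceals a split. If the usual population reappears instead, backgate it to find the step that excluded it.

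Next time, identify the cells with several markers, such as CX3CR1, CD64 and F4/80, while excluding Ly6C-high monocytes, Ly6G-positive neutrophils and lymphocytes. Add CD206 for border macrophages, and include counting beads, Cre-only controls and fluorescence-minus-one controls for each genotype. Treat CD11b, P2RY12 and TMEM119 as readouts because all can fall in altered microglia, and remember that a Cx3cr1 knock-in Cre lowers CX3CR1 itself. A Cre-dependent fluorescent reporter is especially useful if you have one. Avoid CD11b bead enrichment, which could lose the same cells.

To confirm identity, sort the displaced population and check for IBA1 and PU.1. Then costain sections and score CD11b within IBA1-positive cells, after validating IBA1 against nuclear PU.1 in both genotypes. Loss there argues against a dissociation artifact, though the percentages need not match flow. If CD11b is strong in sections but weak by flow, compare surface with permeabilized staining to test for internalization, and try cold mechanical dissociation to test for a digestion effect. Until the gate is validated, use stereological counts for abundance and report the flow result as a change in phenotype.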